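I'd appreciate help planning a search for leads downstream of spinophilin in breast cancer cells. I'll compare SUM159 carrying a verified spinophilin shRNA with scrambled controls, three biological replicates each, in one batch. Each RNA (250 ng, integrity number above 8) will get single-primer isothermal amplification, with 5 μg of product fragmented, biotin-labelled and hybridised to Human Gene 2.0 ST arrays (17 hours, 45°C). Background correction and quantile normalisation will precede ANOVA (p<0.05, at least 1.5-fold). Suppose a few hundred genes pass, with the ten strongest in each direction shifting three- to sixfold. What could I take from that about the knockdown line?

Could amplification, hybridisation or chance have produced your strongest hits? Amplification and probe biases depend mainly on sequence, so with intact RNA, equal inputs and one batch, they largely cancel between groups. Testing tens of thousands of transcripts will admit some false positives, chiefly near the cutoff. However, replicate scatter for well-expressed genes is roughly 10–20%, far too little to generate three- to sixfold shifts, and arrays tend to compress large differences.

You can therefore conclude that the knockdown line has an altered expression profile, and that the strongest changes very likely reflect real differences in RNA abundance. Those twenty genes are sensible leads to pursue downstream of spinophilin.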